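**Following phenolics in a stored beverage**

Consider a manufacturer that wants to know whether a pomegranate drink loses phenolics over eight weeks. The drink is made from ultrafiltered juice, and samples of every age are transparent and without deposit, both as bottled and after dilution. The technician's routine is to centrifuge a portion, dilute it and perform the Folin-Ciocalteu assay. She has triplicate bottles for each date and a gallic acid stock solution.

Before accepting any preparation, ask what it throws away. In a cloudy juice or extract, centrifuging or filtering can remove reactive material along with the particles. Such samples should be reacted with their solids present and filtered just before reading. This drink, however, remains transparent and forms no deposit at any age. The spin has no solids to remove, so the ordinary routine is appropriate.

1. Mix each bottle, withdraw a portion and centrifuge it as usual.
2. Dilute the liquid into the working range of the assay, recording the total dilution factor. Prepare a second dilution of representative samples.
3. Make a series of gallic acid standards and a reagent blank in the same diluent.
4. Add Folin reagent and then sodium carbonate according to the laboratory's protocol. Keep volumes, temperature and development time the same for every tube.
5. Read the absorbance at 760 nm. Clear reaction mixtures can go straight into the cuvette. Use a sample blank without colour reagent to check for background from the drink itself.
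6. Fit a straight line to the blank-corrected standards. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept)/slope.
7. Confirm that the paired dilutions give the same concentration. Then average the bottles for each date and judge the change over time against the variation between bottles.

The results describe the drink as bottled. Anything removed by ultrafiltration at the factory is no longer part of the product, and it calls for no correction.

Interpret the trend with the usual caution about selectivity. Folin reagent responds to ascorbate and other reducing substances as well as phenolics, so a decline during storage shows a loss of reducing material that need not be wholly phenolic.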